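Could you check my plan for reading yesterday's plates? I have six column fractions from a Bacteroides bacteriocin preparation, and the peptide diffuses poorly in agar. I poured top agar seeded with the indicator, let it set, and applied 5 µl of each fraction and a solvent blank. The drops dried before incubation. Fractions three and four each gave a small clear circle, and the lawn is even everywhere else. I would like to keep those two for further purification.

Keep fractions three and four. Position becomes misleading when molten agar is poured over a poorly diffusing peptide, because the flow can apparently carry it into streaks and distant patches. Your top agar had set before the samples went on, so there was no flow to move them. You can credit each circle to the fraction you placed there, and the clean blank argues against inhibition by the solvent. Small circles are reasonable for this peptide. Record both fractions as active and proceed with the purification as planned.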